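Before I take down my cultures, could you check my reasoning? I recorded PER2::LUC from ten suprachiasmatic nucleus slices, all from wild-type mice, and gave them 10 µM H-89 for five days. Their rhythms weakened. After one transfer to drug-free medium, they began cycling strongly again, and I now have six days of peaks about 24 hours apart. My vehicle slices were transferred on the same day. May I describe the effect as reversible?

Yes, go ahead. A single washout can understate recovery when Bmal1-null slices have spent days in H-89 or MDL-12,330A, because their coupling-dependent rhythms usually return only after another medium change. Your slices are wild type, with intact cellular clocks, and such tissue normally recovers straight away. Six days of cycling also rules out a lone response to fresh medium. Detrend the traces, compare period and amplitude with baseline and vehicle values, and report how many slices recovered. You do not need a further washout.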